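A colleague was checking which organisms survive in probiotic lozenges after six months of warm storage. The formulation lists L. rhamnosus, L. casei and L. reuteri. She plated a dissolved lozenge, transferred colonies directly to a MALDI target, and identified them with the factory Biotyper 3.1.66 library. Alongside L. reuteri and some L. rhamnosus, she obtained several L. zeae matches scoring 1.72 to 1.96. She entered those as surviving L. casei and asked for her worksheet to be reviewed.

Most people would make the same substitution. L. casei is on the label, is the closest relative of L. zeae, and has just one reference spectrum. L. rhamnosus has thirteen, so it seems safe to assume that it would always be recognized.

That assumption fails. Plenty of references do not guarantee a correct match, and under these conditions a sizable minority of L. rhamnosus colonies can appear as weak L. zeae. Her doubtful colonies are probably L. rhamnosus, so the worksheet does not yet show that any L. casei survived. She should proceed as follows.

1. Open the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but her scores offer no such support.
2. Spot the weak isolates again with 70% formic acid to try for better spectra.
3. Run an L. rhamnosus PCR before any other, using primers known to exclude L. zeae and L. casei. Include L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negative controls.
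4. For negatives with amplifiable DNA, try L. casei and L. paracasei assays, followed if necessary by housekeeping gene or genome sequencing.
5. Verify positives independently. Sequencing 16S can support L. rhamnosus, although it distinguishes L. casei from L. zeae poorly.
6. Compare the confirmed names with the formulation, remembering that an ingredient sold as L. casei is often L. paracasei.

If a listed organism is still missing, she should test both pooled plate growth and the lozenge by PCR. A signal from the lozenge alone suggests scarce or nonculturable cells.

This expectation rests on limited experience from a single laboratory. It determines which test she runs first, and the worksheet should say "unresolved" until the confirmation is in.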